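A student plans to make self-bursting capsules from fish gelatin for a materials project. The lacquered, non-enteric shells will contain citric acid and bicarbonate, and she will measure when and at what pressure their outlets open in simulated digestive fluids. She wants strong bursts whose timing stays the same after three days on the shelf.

**Why is drying everything unlikely to be enough?**

It steadies timing, but in conventional UV-crosslinked gelatin capsules without enteric covering, dried acid builds pressure more slowly and gives under half the burst pressure. Longer wetting probably weakens the outlet, though lengthy loading could be responsible. She should anticipate a similar penalty.

**What should she build if that pressure is too low?**

She should keep the dried acid and substitute Tecoflex for the lacquer beside the powder, using six coats at 2.2% w/w and three at 7.5%. Body and outlet then get three coats of 7% w/w Eudragit L100-55. She should assemble and pouch at 15–19% relative humidity, and allow 30 minutes in simulated gastric fluid before intestinal fluid. Tecoflex by itself will not help.

**Is success guaranteed?**

No. The combination restores pressure for three days in the established design, but her shells may differ. She should first compare dried-acid and undried-acid capsules made on one day. If the dried-acid ones are strong enough, she should simply dry acid and air. Otherwise, she should try both coatings with the gastric wait and retest on day three.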